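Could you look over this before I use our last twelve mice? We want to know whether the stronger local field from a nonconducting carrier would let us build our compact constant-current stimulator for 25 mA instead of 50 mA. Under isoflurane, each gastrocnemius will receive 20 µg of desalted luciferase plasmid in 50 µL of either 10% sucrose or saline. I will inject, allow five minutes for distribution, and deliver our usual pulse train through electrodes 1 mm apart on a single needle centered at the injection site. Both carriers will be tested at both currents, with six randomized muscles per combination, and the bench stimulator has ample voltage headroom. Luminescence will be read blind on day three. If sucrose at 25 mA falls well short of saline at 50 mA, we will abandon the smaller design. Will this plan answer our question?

At a fixed current, the local field rises as conductivity falls, so your idea is physically sound provided the material around the electrodes is still poorly conducting when the pulses arrive. Desalting keeps the plasmid from bringing much salt, and your voltage headroom means the stimulator should deliver the set current. Randomization and blind reading deal with the obvious biases. Six muscles per combination is modest for luciferase, but reasonable for detecting a large shortfall.

What will lie between the electrodes after five minutes? Small ions diffuse roughly a millimeter in that time. Even as a perfect sphere, 50 µL has a radius of only about 2.3 mm, and an injection into muscle spreads in much thinner sheets between fibers, mixing with salty interstitial fluid while blood supplies more ions. Centering closely spaced electrodes helps, but much of the conductivity difference could be gone before you pulse.

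In that case, sucrose at 25 mA would produce little more field than saline at 25 mA, or about half that of saline at 50 mA. The muscles would be dim on day three, and you would abandon a design that might have worked with prompt pulsing. Your other groups would show that sucrose had added little, but could not tell you why. Dimness could also come from a field strong enough to kill fibers, although you have some warning of that, since sucrose at 50 mA should then be worse still.

I cannot calculate how much contrast survives in real muscle, but the mixing time is too close to your waiting time to risk the last mice on it. Shortening the wait may sacrifice some plasmid spread, which should matter little with the field concentrated at the injection site.

Keep the four groups, but pulse at a fixed interval of about ten seconds after injection for both carriers. Record the voltage during each train, because a clearly higher voltage with sucrose at equal current will confirm that you tested the condition your design relies on.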